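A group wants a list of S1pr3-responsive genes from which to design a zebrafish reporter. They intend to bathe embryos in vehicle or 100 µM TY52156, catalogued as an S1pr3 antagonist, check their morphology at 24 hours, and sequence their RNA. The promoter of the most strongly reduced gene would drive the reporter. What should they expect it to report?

The usual approach names the gene list after the drug's catalogued target, but that mammalian label can mislead in embryos bathed at this concentration.

**Which receptor might the reporter follow?**
S1pr1 is a strong candidate. Of the phenotypes produced by excess S1pr1, S1pr2, S1pr3a and S1pr5a, only the first is rescued by 100 µM TY52156. Activity against S1pr3b is undetermined. The group risks building a reporter for the wrong pathway.

**Can they simply rename it an S1pr1 reporter?**
No, because overexpression rescue is indirect, and its profile need not carry over to transcription or to other doses. Even the reason for the mismatch is unknown.

**What must come before choosing a promoter?**
They should measure candidate transcripts in controls and verified knockouts of s1pr1 and the s1pr3 paralogues, each given vehicle or 1, 10 and 100 µM drug. An assignment is supported when drug and knockout shift a transcript alike and combining them changes nothing more. For an S1pr3 reporter, they should clone only a promoter whose activity depends on S1pr3 genetically.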